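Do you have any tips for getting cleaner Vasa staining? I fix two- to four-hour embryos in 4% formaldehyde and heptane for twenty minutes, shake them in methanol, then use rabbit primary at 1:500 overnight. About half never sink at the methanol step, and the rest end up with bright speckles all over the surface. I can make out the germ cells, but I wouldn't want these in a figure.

My best bet is incomplete dechorionation. Embryos that don't sink in methanol usually still have their vitelline membrane, and leftover chorion both prevents its removal and traps antibody. The speckles could also be antibody aggregates, so I'd fix both in the next run.

- Dechorionate in fresh 50% household bleach for two to three minutes, checking under a dissecting scope that the dorsal appendages are gone and the embryos are shiny. Rinse very thoroughly with water.
- Keep your twenty-minute fix, but use equal volumes of heptane and fresh fixative, and shake fast enough to mix the phases.
- Remove all of the lower aqueous layer, since leftover water makes devitellinization inefficient. Add a volume of methanol equal to the heptane and immediately shake hard for 30 to 60 seconds. Keep only the sinkers and wash them three times in methanol.
- Rehydrate into PBS with 0.1% Triton, then block for an hour in the same buffer with 5% normal serum, filtered before use.
- Spin both antibodies at top speed for ten minutes at 4°C and pipette from the top. Keep the primary at 1:500 overnight at 4°C, and use a cross-adsorbed secondary at 1:500 for two hours at room temperature.
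- Wash four times for fifteen minutes after each antibody, with rocking, and never let the embryos dry.

Include one tube without primary. If it still has speckles, suspect the secondary or debris, and try a fresh secondary and buffers. If it's clean, try the primary at 1:1,000 and 1:2,000, or preadsorb it overnight against fixed embryos. Older embryos work well for this because they offer plenty of surface with little Vasa.

If many still float, use fewer embryos, roughly a monolayer at the interface, and replace the heptane just before adding methanol. For the figure, pick intact embryos and project only the confocal slices containing the pole cells.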